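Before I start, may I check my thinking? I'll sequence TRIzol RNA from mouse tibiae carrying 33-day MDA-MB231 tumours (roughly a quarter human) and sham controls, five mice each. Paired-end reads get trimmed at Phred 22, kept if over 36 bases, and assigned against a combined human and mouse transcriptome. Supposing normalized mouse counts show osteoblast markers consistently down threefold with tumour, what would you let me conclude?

Let's imagine that the drop proves false although the shams looked fine, and work backwards. Shams contain no human RNA, so species assignment is our first suspect. To create a threefold fall, we'd have to lose two thirds of the mouse osteoblast reads, across several genes, only in tumour samples. Orthologous coding sequences differ at roughly 15% of positions, giving about five differences even in a 37-base read, and most pairs are much longer. Misassignment should be small, and human reads leaking into those genes would raise their counts.

Next we check the denominator. Provided we normalize within mouse counts, the human quarter only costs us depth. Extra host cells could dilute osteoblast RNA, but they would have to roughly triple the mouse RNA in an already cell-packed tibia. Tumour tends to displace marrow, which would increase the osteoblast share and, if anything, hide some of the fall.

So we can conclude that tumour-bearing tibiae have reduced host osteoblast gene expression, consistent with suppressed bone formation in this osteolytic model. Bulk RNA can't separate fewer osteoblasts from less active ones, so we'd add osteoblast counts and calcein labelling if that distinction matters.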